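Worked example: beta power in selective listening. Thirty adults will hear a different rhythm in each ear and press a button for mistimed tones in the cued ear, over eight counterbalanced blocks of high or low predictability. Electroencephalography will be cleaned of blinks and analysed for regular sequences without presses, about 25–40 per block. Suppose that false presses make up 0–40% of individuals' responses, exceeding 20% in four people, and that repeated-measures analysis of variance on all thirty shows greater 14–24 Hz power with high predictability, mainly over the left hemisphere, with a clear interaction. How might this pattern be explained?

My first thought is that left-sided beta could be motor, since preparing a right-hand press suppresses it and finishing one produces a rebound. But the analysed sequences contain no presses, and both conditions require the same response. Movement would have to spill into those sequences, or readiness differ consistently with predictability, enough to produce the whole effect. Nothing given points to that, although I would check the response hand and nearby presses before naming a cortical source.

Next I wonder about the four people with many false presses, who may have followed the wrong ear or guessed. Each person serves as their own control, though, and poor attention should mostly dilute the difference. Four of thirty would need large, similarly directed effects to create it, and those would also inflate the error variance. I would keep them in, expecting a rerun without them to agree.

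I therefore read this as a real effect of predictability. Beta activity is associated with maintaining temporal expectations, and a more predictable rhythm supports stronger expectations about the next attended tone. Taking the interaction to be predictability by hemisphere, that modulation is stronger on the left, consistent with left-weighted auditory and sensorimotor timing networks.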